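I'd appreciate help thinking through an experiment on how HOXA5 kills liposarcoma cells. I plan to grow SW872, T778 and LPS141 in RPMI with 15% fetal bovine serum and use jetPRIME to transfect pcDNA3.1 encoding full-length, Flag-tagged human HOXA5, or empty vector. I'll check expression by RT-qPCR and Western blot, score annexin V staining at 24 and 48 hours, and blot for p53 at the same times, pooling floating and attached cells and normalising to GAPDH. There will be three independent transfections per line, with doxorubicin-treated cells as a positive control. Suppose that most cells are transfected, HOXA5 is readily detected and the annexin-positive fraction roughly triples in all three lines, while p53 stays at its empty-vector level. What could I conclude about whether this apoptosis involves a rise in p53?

Let's first ask whether plasmid HOXA5 could miss a link to p53 that the native protein has. We have the full-length protein, a tag of about 1 kDa, and probably many times the normal amount. The tag or excess protein would have to abolish p53 induction while sparing killing, which is unlikely. Even then, the death we measured would have happened without that induction.

Next, could a rise be diluted or over too soon? If roughly 70% of cells are transfected, a threefold induction gives us 2.4-fold on the blot, which is easily seen, and pooling keeps the dying cells. Wild-type p53 has a half-life of roughly 20 minutes, and MDM2 is amplified in T778 and LPS141, so an early pulse is possible. But plasmid expression persists for days and cells start expressing at different times, so a sustained drive should show at 24 or 48 hours.

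Finally, do we have headroom? SW872 carries mutant p53, which may already be stabilised, so its flat band tells us less. In the other two lines, a doxorubicin response above the empty-vector level would show that neither transfection stress nor the blot has saturated the signal.

With that control working, we can conclude that HOXA5 overexpression induces apoptosis without a detectable rise in total p53 at 24 or 48 hours. Killing in SW872 also suggests that normal p53 is unnecessary, although establishing independence in T778 and LPS141 would take knockdown or knockout, since p53 activity can change without its abundance changing.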